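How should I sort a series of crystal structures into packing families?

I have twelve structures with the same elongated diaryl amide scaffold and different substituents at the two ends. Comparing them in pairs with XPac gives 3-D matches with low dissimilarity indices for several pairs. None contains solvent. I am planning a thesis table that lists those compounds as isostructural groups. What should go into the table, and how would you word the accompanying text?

First find out which molecules each match contains. XPac can build a 3-D construct from alternate molecules while the other half of the crystal packs differently. The index describes only the matched portion, and this can happen without any solvent. Open each construct and look for omitted molecules.

Next, test each candidate pair with Crystal Packing Similarity in Mercury, allowing molecular differences and starting at 20% distance and 20° angle tolerances. Raise the cluster size to at least 20, preferably 30 for your scaffold. The default 15 can fit within a double layer and miss a change in stacking. These sizes are only a guide, so check visually that the cluster reaches the next layer. Also compare cells in the same setting and follow up any doubling.

Where both tests pass, write: "The crystals are isostructural, with a 3-D construct containing all molecules (x = [value]) and [N] of [N] molecules overlaid (RMSD = [value] Å)." List the atoms and tolerances. Elsewhere, identify the common subset or layer and explain how the rest differs.

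How often partial matches occur is not well established, so your groups may all survive.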